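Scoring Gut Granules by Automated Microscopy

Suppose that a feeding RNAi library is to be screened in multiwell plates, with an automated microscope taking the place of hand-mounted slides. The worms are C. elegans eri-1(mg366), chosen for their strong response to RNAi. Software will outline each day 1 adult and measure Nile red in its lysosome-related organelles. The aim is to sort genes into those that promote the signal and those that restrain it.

It is tempting to sort the genes straight from the screen, expecting wild type to give smaller versions of the same effects. Many hits do behave that way, but some change direction. Knockdown of daf-9, for example, brightens eri-1 animals and dims wild-type N2. However precise the microscope, images of one strain cannot show which hits will do this.

First, repeat the hits in N2 with four biological replicates. For each strain, calculate log2(signal with clone / signal with empty vector), using that strain's own vector wells. Plot one strain against the other and collect the clones in the two quadrants where the signs disagree. Replicates must agree closely enough to distinguish a small effect from an opposite one.

Second, run those clones in both strains together, with stage-matched worms fed from the same bacterial cultures. Include empty vector and pgp-2 RNAi, a positive control that lowers the signal. This step matters because a screen and a later retest differ in run as well as in genotype.

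Third, examine the images yourself for arrested development or damaged intestines, since software may score a sick worm as readily as a healthy one. Where healthy animals still respond oppositely, use a mutant allele or rescue to establish what loss of the gene does to the whole animal.

Leave the cause, which remains unsettled, until last. Knockdown might go deeper or reach more tissues in eri-1, or the strain's physiology might be responsible. A first probe, as yet unproven for these reversals, is to dilute the RNAi bacteria and then compare gut-specific with neuron-specific knockdown. A switch to the N2 direction on dilution implicates RNAi strength without separating depth from reach. Opposite effects in the two tissues point to reach.

Accept hits that merely weaken, and set aside reversals that vanish side by side as probable run effects. For those that persist in healthy worms, report both directions and classify the gene by the mutant or rescue.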